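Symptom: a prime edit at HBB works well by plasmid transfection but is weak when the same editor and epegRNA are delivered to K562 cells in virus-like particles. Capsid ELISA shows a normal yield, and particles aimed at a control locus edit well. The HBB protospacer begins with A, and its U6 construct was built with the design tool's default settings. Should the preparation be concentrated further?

Count the spacer bases first. Default designs often prepend G, giving 21 nucleotides. Continuous plasmid expression can hide the cost, but a brief dose from particles may edit three- to fivefold worse at some targets, probably partly through poorer loading.

Rebuild with exactly 20 nucleotides, in one version keeping the native A and in another replacing it with G. Make sure the cloning overhang adds no further G. Evidence covers few targets, so compare both with the original in replicate at matched, subsaturating particle doses, sequencing after about three days.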